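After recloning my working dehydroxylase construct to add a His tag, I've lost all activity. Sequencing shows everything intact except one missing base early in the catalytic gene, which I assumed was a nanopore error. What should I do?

Treat the deletion as real. An early frameshift would explain the complete loss of activity, and single missing bases often come from cloning primers.

Compare the raw reads with those from the working parent. A deletion in nearly all reads on both strands, especially within a primer site or junction, is convincing. Mixed calls in a long homopolymer, also seen in the parent, suggest a nanopore error. One Sanger read, primed about 100 to 200 bases away, will settle it, so send three or four sibling colonies at the same time.

- If the base is missing, use a correct sibling or repair it by site-directed mutagenesis, then resequence the whole plasmid. If every clone has the deletion, check the primer sequence you ordered.
- If the base is present, suspect the tag. An N-terminal tag can disrupt a Tat signal, and either end can affect assembly. Move it to the other terminus or a partner subunit with a short flexible linker.
- If moving the tag doesn't help, check whether the design changed ribosome binding site spacing or an overlap with the next gene.

Test the corrected clone beside the untagged parent and empty vector, using the same medium and anaerobic conditions. If the parent also fails, troubleshoot the culture and assay before cloning anything else.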